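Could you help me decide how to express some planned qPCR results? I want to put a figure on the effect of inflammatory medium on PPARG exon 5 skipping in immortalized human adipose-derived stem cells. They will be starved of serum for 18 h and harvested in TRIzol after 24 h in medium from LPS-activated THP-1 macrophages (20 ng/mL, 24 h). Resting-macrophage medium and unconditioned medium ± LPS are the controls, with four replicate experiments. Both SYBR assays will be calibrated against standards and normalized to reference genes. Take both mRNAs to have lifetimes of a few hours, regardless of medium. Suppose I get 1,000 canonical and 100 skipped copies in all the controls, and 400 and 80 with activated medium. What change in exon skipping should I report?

Reading splicing from an isoform ratio works best in cells at steady state, where each mRNA's abundance equals its production rate divided by its decay constant. Comparing conditions then assumes that the decay constants are unchanged and that the transcript pools have had time to adjust. These cells need checking on that second point, because total PPARG falls from 1,100 to 480 copies. After a drop in transcription, a longer-lived skipped transcript would linger and raise the ratio without any change in splicing.

That effect is too brief to matter here. With illustrative half-lives of two and four hours, less than 2% of even the slower transcript's initial displacement remains at 24 hours. Producing a twofold artefact would need much longer lifetimes or a steep fall in transcription shortly before harvest, which is unlikely under continuous exposure. Once the pools have settled, a fixed difference in stability affects the ratio equally in every medium and cancels from the fold change.

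The skipped-to-canonical ratio therefore rises from 0.10 to 0.20, while the skipped share rises from 100/1,100 to 80/480. Reference-gene normalization cancels from both measures.

The result to report is a twofold increase in exon 5 skipping relative to inclusion, with the skipped isoform rising from 9.1% to 16.7% of measured PPARG mRNA (7.6 percentage points). Those percentages describe the mRNA pool, and equal the proportions of splicing events only if the two lifetimes match. The report should also state that canonical mRNA fell by 60% and skipped mRNA by 20%, so that the shift is not mistaken for an absolute increase.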